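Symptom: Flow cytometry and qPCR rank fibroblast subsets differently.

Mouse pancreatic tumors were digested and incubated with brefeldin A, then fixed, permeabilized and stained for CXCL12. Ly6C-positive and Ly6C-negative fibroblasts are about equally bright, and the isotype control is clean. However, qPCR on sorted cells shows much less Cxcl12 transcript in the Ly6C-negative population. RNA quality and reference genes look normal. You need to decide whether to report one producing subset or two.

Likely cause: The Ly6C-negative cells may carry CXCL12 secreted by other cells. A permeabilized stain counts this external protein too. Brefeldin A does not strip it off, collagenase may leave it behind, and the isotype stays clean because the antibody is recognizing real CXCL12.

Test: Prepare two aliquots from each fresh digest, allowing about four hours in brefeldin A including digestion. Stain one cold, before fixation and permeabilization, and the other afterward. Keep the antibody, concentration and settings identical, and subtract each aliquot's own background from the subset medians. The first value is surface signal and the second is total. Their difference estimates internal protein, and surface divided by total gives the surface fraction.

Interpretation: Report production where internal protein agrees with qPCR. A high surface fraction with scarce transcript points to capture, though some synthesis remains possible. Examine tumor and endothelial cells before naming a main source.

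Caution: The subtraction is unvalidated, and fixation affects staining. Cross-check by blocking the surface with unlabeled antibody of the same clone before staining internally.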